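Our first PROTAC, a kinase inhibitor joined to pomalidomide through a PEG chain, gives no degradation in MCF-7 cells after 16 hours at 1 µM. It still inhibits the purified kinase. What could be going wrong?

My best bet is that the linker doesn't support a productive complex between the kinase and cereblon, which is common with a first design. Inhibiting purified kinase only shows that one end binds. One dose and time can also miss real degradation, so first run 1 nM to 10 µM at 4 and 24 hours.

1. The geometry may be wrong. Make a small series with shorter, longer and more rigid linkers, and vary the attachment point on either ligand. A ternary complex assay such as TR-FRET helps rank them.

2. Too little may get inside, since PEG-linked PROTACs often have poor permeability. Check a downstream phosphorylation site or cellular target engagement against the parent inhibitor. If only the parent works, reduce polarity and remove linker amides.

3. Cereblon activity may be limiting in your MCF-7 cells. Test dBET6 at 100 nM for 4 hours and blot for BRD4. If that works poorly, move to HEK293T or MOLT-4, provided they express your kinase.

4. You may be seeing the hook effect, where excess compound occupies each protein separately. The dose series will show degradation at lower concentrations.

5. The pomalidomide end may be inactive, because these imides hydrolyse in medium over hours. Check by LC-MS after incubation in medium, and redose from fresh DMSO stock if it disappears.

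The most informative companion experiment is to pretreat with your compound at 1 to 10 µM for an hour, then add a just-effective dose of dBET6. Protection of BRD4 shows that yours enters cells and binds cereblon, pointing to geometry. No protection points to entry, stability or cereblon binding.

If you get degradation, confirm that 1 µM MLN4924 or excess pomalidomide blocks it, and blot for GSPT1, whose loss can lower other proteins indirectly. If several linkers fail despite engagement at both ends, switch to a VHL ligand, since kinases often degrade much better with one ligase than another.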